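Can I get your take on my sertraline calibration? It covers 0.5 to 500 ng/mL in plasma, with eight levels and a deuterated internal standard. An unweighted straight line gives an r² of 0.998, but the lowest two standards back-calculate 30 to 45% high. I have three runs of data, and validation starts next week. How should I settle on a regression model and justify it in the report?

I'd expect a straight line with 1/x² weighting to be your answer. Over a thousandfold range, the larger absolute scatter at the top dominates an unweighted fit, so r² can look excellent while the lowest standards are badly off.

Refit each of your three runs unweighted, with 1/x and with 1/x², without forcing the origin. Plot percentage error against concentration and sum the absolute percentage errors for each model. Choose the simplest one that gives small errors without a trend in all three runs. ICH M10 requires standards within ±15% (±20% at the LLOQ), with at least 75% of them, covering at least six levels, passing. Confirm your choice with independently prepared QCs.

If the weighted residuals still curve, check for detector saturation and try injecting less before accepting a quadratic. If only the bottom standards stay high, remake them and inject a blank after the top standard, since sertraline is prone to carryover. Any peak should be no more than 20% of the LLOQ response.

For the report, include the model comparison, residual plots and evidence that response variance rises with concentration. Six replicates each at 0.5 and 500 ng/mL, compared by F-test, will cover that. Fix the model in the protocol before validation starts, and use it for every run.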